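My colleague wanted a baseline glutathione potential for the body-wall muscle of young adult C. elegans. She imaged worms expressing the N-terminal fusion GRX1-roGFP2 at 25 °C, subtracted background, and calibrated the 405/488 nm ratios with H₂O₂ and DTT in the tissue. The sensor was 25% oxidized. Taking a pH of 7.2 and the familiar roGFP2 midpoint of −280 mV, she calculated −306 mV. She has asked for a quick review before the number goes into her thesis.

Recalculate with the midpoint of GRX1-roGFP2 itself, about −290 mV, which changes the baseline to about −316 mV. The familiar figure belongs to free roGFP2 and leaves her answer roughly 10 mV too oxidizing. It is true that glutaredoxin, acting as a catalyst, only hastens equilibration. Joining it to the sensor, however, also modifies the protein that holds the disulfide. Strain on the barrel is a possible explanation, though an unproven one.

The fusion's value has limited support, so for a thesis I would measure it and work through the following steps.

1. Keep this sensor, since the expected potential is within about 30 mV of its midpoint.
2. Purify the exact construct used in the worms, including its linker, along with free roGFP2. Incubate them in parallel for 2–3 hours in a degassed series of reduced/oxidized DTT mixtures at pH 7.0. Calculate the buffer potentials from a standard potential of −323 mV.
3. Determine Rox and Rred for the purified proteins with H₂O₂ and DTT, together with k, the oxidized intensity over the reduced intensity at 488 nm. Convert background-corrected ratios using OxD = (R − Rred)/[k(Rox − R) + (R − Rred)].
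4. Fit each series to E = E°′ + 12.85 ln[OxD/(1 − OxD)]. A fusion curve that repeatedly falls about 10 mV more negative is expected and should be believed. If purification is impractical, adopt −290 mV.
5. Retain the endpoints and k measured in tissue for the worm data. Insert the fusion's midpoint and subtract 59.16 × (pH − 7). With −290 mV, this gives −290 − 14.1 − 11.8, or about −316 mV.
6. State the construct, midpoint and pH beside the result.

Her reading is comfortably within 10–90% oxidation. Samples near those limits would need a second, overlapping sensor with its own midpoint. Any differences she has calculated between groups carrying this same construct remain valid.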